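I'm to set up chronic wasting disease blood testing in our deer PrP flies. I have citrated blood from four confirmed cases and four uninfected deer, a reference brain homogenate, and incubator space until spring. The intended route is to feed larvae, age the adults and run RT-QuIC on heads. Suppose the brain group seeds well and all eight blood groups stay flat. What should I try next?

I'd be relying on a measurement whose credentials come entirely from another tissue. When the input changes, an organism can still respond while the chosen marker of that response stays below detection. Pushing harder on the same marker may then get me nowhere.

Here the brain group would tell me that the flies and reagents work, but not that seeding reports exposure to infected blood. I could wrongly decide that the four cases had nothing in their blood, or abandon a usable assay. Another fraction or a second fly passage is tempting, but neither is known to restore the signal.

The fact I need is that infected blood accelerates climbing loss and death in these flies without detectable seeding, while brain does both. Blood prions may be too sparse, or may propagate differently. So I'll change what I measure.

I'll feed 250 microlitres of each blood at 1:100 to PrP larvae and to non-PrP larvae with the same driver, alongside buffer. For each, I'll test three vials of 15 age-matched, mated females repeatedly, fit a climbing slope per vial, and note deaths three times a week. The cases should give steeper decline than the uninfected citrated blood, in PrP flies only. I'll count that as presumptively positive, with shorter survival as support, however flat the RT-QuIC traces remain.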